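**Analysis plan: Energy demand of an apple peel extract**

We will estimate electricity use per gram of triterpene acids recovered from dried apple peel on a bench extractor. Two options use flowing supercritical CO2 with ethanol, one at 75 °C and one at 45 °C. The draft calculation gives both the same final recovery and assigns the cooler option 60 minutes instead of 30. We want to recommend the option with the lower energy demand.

Recovery figures arise as solvent carries material out of the peel, so each is one point on a cumulative curve belonging to its conditions. For marigold faradiol esters at high ethanol content, cooling lowers that curve's plateau, and doubling the run leaves a deficit. Assuming equal recovery could therefore understate the cooler option's energy per gram. Results differ between labs, with near catch-up in some extractions, so we will measure both curves.

We will collect ten-minute fractions for an hour at each temperature, quantify them by calibrated chromatography and log electricity use. At each stopping time, energy per gram will equal electricity consumed, including warm-up, divided by cumulative product mass.

For interpolation, the first model to try is Y(t) = A × (1 − exp(−kt)), with a separate plateau A and rate constant k for each option. We will not extrapolate to multi-hour runs.

A rising cool curve will be credited with its measured late yield and charged for the added time and solvent. One that flattens low should gain little from extension, so it will keep its lower recovery. We will recommend the temperature and stopping time with the lowest measured energy per gram.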